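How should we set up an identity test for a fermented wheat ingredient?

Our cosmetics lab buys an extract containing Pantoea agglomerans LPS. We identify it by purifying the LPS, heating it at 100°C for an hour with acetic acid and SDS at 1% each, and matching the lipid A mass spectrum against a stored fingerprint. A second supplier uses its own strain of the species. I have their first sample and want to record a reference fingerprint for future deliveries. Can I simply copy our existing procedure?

Your procedure has only been shown to work for the first supplier's strain. The bond being broken is conserved, yet another strain's LPS can be much harder to split. You could still get tidy peaks from the minority that reacted, and you would then judge every delivery against a potentially skewed reference. Evidence for such resistance is sparse and may not extend to Pantoea, but one gel will tell you.

Hydrolyze a little material from both suppliers. Load each next to the same quantity of starting LPS and a 1:10 dilution of it, then silver-stain. If the remaining O-antigen ladder is paler than the diluted lane, cleavage is around 90% or better, and you can copy the procedure.

If it is darker, follow the reaction hour by hour for four hours with both reagents at 2%, repeating at 4% if necessary. Write the gentlest setting that removes the ladder into that supplier's specification. Before saving a fingerprint obtained this way, reproduce it from another LPS extraction using 1 M acetic acid (100°C, 1.5 to 4 hours), and inspect both spectra for lost phosphate or acyl chains.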